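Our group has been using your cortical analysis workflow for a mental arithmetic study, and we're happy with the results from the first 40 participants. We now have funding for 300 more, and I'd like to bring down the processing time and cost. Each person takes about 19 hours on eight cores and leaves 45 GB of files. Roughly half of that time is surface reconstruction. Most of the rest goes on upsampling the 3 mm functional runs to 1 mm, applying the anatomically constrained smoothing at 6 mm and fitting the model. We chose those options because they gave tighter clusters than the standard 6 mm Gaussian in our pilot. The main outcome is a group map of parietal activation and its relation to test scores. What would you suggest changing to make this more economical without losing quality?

First check whether you need constrained smoothing, since it drives most of your cost. At equal FWHM it averages fewer voxels than a Gaussian, so your tighter clusters may simply reflect less smoothing. Pass white noise through your pipeline, including upsampling, and find the narrower Gaussian leaving the same median gray matter variance. The match is approximate, so check real residual variance too. If that Gaussian performs equally well, you could skip reconstruction altogether.

Either way, I'd drop the 1 mm upsampling, which multiplies the voxel count by 27 without adding functional detail. If anatomy does help:

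- Sample the 3 mm runs directly onto the cortical surface, then smooth and fit there using fsLR 32k. If you need volumes, use 2 mm.
- Replace conventional reconstruction with FastSurfer, which takes roughly an hour with a GPU. Otherwise, run one participant per core, since FreeSurfer scales poorly.

Compare parietal effect estimates and between-run reliability in ten existing participants, including an unsmoothed baseline. Choose without looking at test scores, then process all 340 identically, deleting intermediates after quality checks.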